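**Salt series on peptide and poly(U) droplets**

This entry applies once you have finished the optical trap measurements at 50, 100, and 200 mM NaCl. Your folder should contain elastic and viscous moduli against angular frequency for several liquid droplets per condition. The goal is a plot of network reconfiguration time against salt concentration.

1. Fit two Maxwell modes, because even a clean crossing can reflect conformational motion once the fast mode's viscosity exceeds about a quarter of the slow mode's.
2. Share nonnegative viscosities ηᵢ and times τᵢ between G′ = Σ ηᵢτᵢω²/[1 + (ωτᵢ)²] and G″ = Σ ηᵢω/[1 + (ωτᵢ)²], because both describe the same relaxations.
3. Check that your sweep includes the slower rate, since extrapolated times are unreliable.
4. Plot the longer time with its uncertainty, because inverse crossing frequencies can run severalfold short and scramble the salt trend.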